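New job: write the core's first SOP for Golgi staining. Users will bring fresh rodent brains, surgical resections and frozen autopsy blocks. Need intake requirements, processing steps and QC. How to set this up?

Build one Golgi-Cox SOP with three intake routes, and validate it on fresh mouse brain first. Require advance booking and record species, region, group, postmortem or ischaemic interval, fixation, freezing history, approvals and infection status. Rodent brains should arrive unfixed and briefly rinsed, and resections should enter solution within minutes where possible. Accept frozen blocks only after a pilot. Decline suspected prion cases, and redirect formalin-fixed tissue to Golgi-Kopsch or rapid Golgi.

Immerse fresh blocks 5 to 10 mm thick in 20 volumes of solution, dark and at room temperature, refreshing after 24 hours. Start with 14 days for rodents, and pilot two, three and four weeks for resections. Unfixed frozen autopsy tissue autolyses when warm, losing stainable neurons and spines, so trim it barely thawed to 3 mm and impregnate in a dark ice-water bath for 30 days, with fresh chilled solution after 24 hours and then weekly. Cold may leave distal dendrites unfilled and its benefit is uncertain outside cerebellum, so include a room temperature piece in the pilot.

Transfer all blocks to 30% sucrose for three days, vibratome at 150 to 200 µm and mount on gelatinised slides. Develop in ammonia and fix in 5% thiosulfate, about ten minutes each, then dehydrate, clear and coverslip. A commercial kit simplifies consistency, while homemade solution is cheaper at volume.

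For QC, include a reference mouse block in every run, balance groups across batches and log reagent lots and temperatures. Pass slides with isolated, continuously filled neurons, sharp spines and little precipitate, judged against reference photographs. A failed reference implicates processing, while a good one points to the specimen or its route's conditions.

Have your safety office approve mercury, chromate and human tissue handling, including waste, before accepting samples.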